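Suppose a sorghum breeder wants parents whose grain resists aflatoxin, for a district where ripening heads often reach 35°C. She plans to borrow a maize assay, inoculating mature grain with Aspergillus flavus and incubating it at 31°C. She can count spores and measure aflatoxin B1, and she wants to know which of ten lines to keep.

Question 1: What could her assay miss?

It could miss resistance that fails in heat. Maize that resists at 31°C can reach a susceptible landrace's toxin level at 35°C. This rests on one maize accession paired with one isolate, and she will have to test whether sorghum does likewise.

Question 2: How should she find out?

She should run intact living grain of every line and a susceptible sorghum at both temperatures. The maize recipe uses 25% moisture, about 350,000 spores per gram of a local toxigenic isolate, and three 10 g flasks per entry per temperature for five days. It is only a starting point for sorghum, so she must confirm that her check becomes well contaminated at both temperatures.

Question 3: Which result should settle her choice?

Toxin at 35°C should settle it. In the affected maize, sporulation stays low as aflatoxin rises, so counts would pass a failed line. She should keep lines whose toxin stays low beside a high check, and pass over those that rise steeply from their 31°C level toward it.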